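Plankton recorders towed by merchant ships are meant to track how sea life changes over decades. I have been reading that the sampled waters can show cooling while their region warms, possibly because routes drift toward colder places. The suggested check is to fit the same temperature model to the sampled locations and to the full regional grid.

What I take from this is that a slope against time is trustworthy only if its early and late points represent the same population.

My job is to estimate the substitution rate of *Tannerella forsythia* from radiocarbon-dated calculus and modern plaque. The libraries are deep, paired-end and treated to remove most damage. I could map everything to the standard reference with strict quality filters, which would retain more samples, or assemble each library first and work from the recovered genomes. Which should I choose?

My clock is also a slope against time, and mapping leaves its membership open. Any close relative can contribute reads. The counterpart of the drifting route is a species mixture that changes with sample age, and differences between species would be counted as substitutions within one. I would inflate the SNP counts and push the common ancestor too far back, with a rate that describes neither organism. Unlike a ship's position, though, species identity is not logged with the sample. I have to recover it.

So I will assemble first. Old calculus often carries *Candidatus* Tannerella abscondita, a sister species that maps well to *T. forsythia* and, lacking prtH and forsylisin, resembles an ancestor that had yet to gain virulence. I will bin each sample, add ancient and modern genomes from across the genus, and cluster at 95% average nucleotide identity. After confirming that the clusters form clades, I will flag mixed samples and fit the clock to a *T. forsythia* alignment alone.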